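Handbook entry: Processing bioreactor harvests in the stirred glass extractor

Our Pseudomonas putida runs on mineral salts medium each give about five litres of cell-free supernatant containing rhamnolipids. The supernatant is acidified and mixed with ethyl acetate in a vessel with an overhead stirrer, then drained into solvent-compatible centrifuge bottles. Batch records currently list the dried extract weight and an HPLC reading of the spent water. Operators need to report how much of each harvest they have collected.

The setting that matters most is pH. Extra acid seems harmless because protonated rhamnolipids prefer the solvent, but both too much and too little promote an interphase. This layer between the liquids, probably protein and peptide, can cost half the product even when over 98% has left the water.

1. Record the supernatant volume and save a sample, because recovery is judged against the starting mass.
2. Adjust to pH 3.0 with HCl, which keeps the interphase small in minimal medium. Correct any overshoot with NaOH before adding solvent.
3. Add one litre of ethyl acetate per five litres of supernatant. Mix for 30 minutes at room temperature, keeping the liquids dispersed so that product can transfer.
4. Centrifuge and inspect the boundary, since an interphase can survive spinning.
5. Measure both phase volumes, because some solvent dissolves in the water.
6. Collect the clear upper layer, and keep any interphase until the product is accounted for. Washing it with fresh solvent is reasonable but untested. Re-extracting only the spent water cannot recover the loss.
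7. Assay the saved sample and both phases by HPLC. Multiply concentrations by volumes to obtain the starting mass S, aqueous mass A and organic mass O.
8. Report O/S as recovery. Subtract it from removal, (S − A)/S, to estimate the trapped fraction. Protein loss from the water is a supporting check, as it tends to follow interphase size.
9. If the layer persists, or the strain or medium changes, extract triplicate aliquots at pH 2, 3, 4 and 5. Adopt the value with the highest recovery and cleanest boundary. This check matters because the evidence for pH 3 is narrow, and trapping is inferred rather than directly measured.

Keep to minimal medium where possible, since pH adjustment alone may not clear peptide-rich broths.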